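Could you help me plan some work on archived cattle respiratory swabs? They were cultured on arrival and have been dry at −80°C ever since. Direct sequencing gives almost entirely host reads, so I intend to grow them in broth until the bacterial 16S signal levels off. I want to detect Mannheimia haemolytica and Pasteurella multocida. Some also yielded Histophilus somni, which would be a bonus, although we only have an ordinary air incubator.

Total 16S in a mixed culture mainly tracks the most abundant bacteria, so it can flatten while a scarce species is still multiplying. Expect M. haemolytica to level off near 8 hours and 16S near 10, with P. multocida and H. somni peaking around 14. Your stopping rule could cost you severalfold in H. somni signal. Do include that species, because it can increase from swabs without the CO₂ and supplements used for its pure cultures.

1. Pick known-positive and known-negative swabs for every target from your culture records.
2. Put each head in its own 14 mL of brain heart infusion with 1% glucose. Incubate at 35°C with vigorous stirring under an air-permeable seal.
3. Remove and pellet 1 mL at 0, 8, 10, 12, 14 and 16 hours, or carry on longer if you can.
4. Extract DNA and run 16S and species-specific qPCR. Equal DNA inputs measure a target's share of the DNA, so correct for dilution and yield if you want copies per milliliter.
5. Draw separate curves for each species in its positives and its negatives. This matters greatly, since a pooled median can fall while an uncommon target rises in the swabs that contain it.
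6. Harvest the remaining swabs at the time when the targets are jointly highest in positives, checking that they stand clear of negatives. The hours I quoted rest on few animals, especially for H. somni, so let your curves decide.
7. Calculate sequencing coverage as bases assigned to a species divided by its genome size. At low coverage, failing to find a gene tells you little.
8. Set a read cutoff for each species and validate it on different swabs.

Report detection only, as growth in broth changes the proportions that were present in the animal. Do not assume every fastidious organism will benefit, either. Mycoplasma bovis is likely to stay scarce.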